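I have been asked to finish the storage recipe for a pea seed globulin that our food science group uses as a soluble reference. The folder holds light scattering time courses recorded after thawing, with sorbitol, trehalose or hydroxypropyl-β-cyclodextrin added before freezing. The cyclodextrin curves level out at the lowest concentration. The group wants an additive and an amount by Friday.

What do these curves actually tell me? They miss everything that happened in the freezer, and they mostly report the biggest particles. Clumps that have stopped growing would look as steady as rescued globulin. I will check the first radii for a stationary micron population, using intensity weighting.

What I really need is the amount left in solution. I will freeze each additive from well under 1 mM up to tens or hundreds of millimolar, then thaw and ultracentrifuge, since a benchtop spin might leave aggregates suspended. Loss is 1 − A/A₀, with A the supernatant absorbance and A₀ that of globulin never frozen. The recipe gets the dose where loss reaches zero.

Sorbitol stays on my list, because an additive that looks weak by scattering can win on recovery. The small cyclodextrin dose might work too, as it helps some proteins, but I have no evidence for this one. Finally, I will run sedimentation velocity on the best sample to see whether the soluble globulin is still properly assembled.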